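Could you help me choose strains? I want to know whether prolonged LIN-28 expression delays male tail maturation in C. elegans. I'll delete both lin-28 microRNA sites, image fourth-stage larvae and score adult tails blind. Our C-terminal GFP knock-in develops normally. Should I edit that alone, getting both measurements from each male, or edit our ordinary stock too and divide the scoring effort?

Your first option only ever tests a mutation in company with a label. Added bulk can disturb a molecule's contacts, and a disturbance tolerated alone may decide what a second change appears to do. In proteins that pair in two orientations, a dye plus a weak mutation can erase an orientation that survives either one separately.

Here the two changes pull against each other. The deletion supplies more LIN-28, while GFP makes it less effective, enough to conceal retarded development. I'd suspect the same for your tail measurements, so bright males with normal tails could wrongly persuade you that shutting off LIN-28 is unnecessary.

Take the second option, because a knock-in that looks normal and makes normal amounts of protein can still mask the effects of excess. Inject both stocks to make the same deletion, and retain both parents. Divide background-subtracted fluorescence in the tagged mutant by that in its parent, matching stage and cell type. Grade tails in all four strains, but let the untagged pair decide whether maturation is delayed.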